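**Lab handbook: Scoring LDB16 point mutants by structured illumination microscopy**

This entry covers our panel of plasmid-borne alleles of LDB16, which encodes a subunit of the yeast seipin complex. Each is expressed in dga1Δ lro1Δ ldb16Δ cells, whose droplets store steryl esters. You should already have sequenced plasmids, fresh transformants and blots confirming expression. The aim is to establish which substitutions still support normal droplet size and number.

Grow every strain at **37°C for 24 hours** before scoring it. At the customary 30°C, this background has such a meager droplet population that even the null looks nearly normal, so a defective allele could pass as functional. Sharper imaging cannot make up for that.

1. Include wild-type LDB16 and empty vector, with at least three transformants per construct. These define full rescue and complete loss.
2. Preculture overnight, then dilute to OD600 0.1 in selective, inositol-free synthetic medium with 2% glucose, so that all cultures start alike.
3. Shake at 200 rpm and 37°C for 24 hours, alongside a 30°C set. This is the decisive step, because a single warm day raises steryl ester levels and droplet abundance and exposes the null phenotype.
4. Confirm that cultures are stationary and alive, since poor heat tolerance would confound scoring.
5. Label with 1 µg/mL BODIPY 493/503 and image the full cell depth, so that no droplets are missed.
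6. Threshold maximum projections and split neighbors by watershed. Record the fitted ellipse's major axis for objects of circularity 0.8–1.0. Review the excluded objects, because the filter can remove real clusters.
7. Collect around 1,500 diameters per allele to sample the extremes. Tally droplets in at least 100 cells, keeping empty cells to avoid inflating the count.
8. Plot diameters in 0.05 µm bins and rank Gaussian and log-normal fits by Akaike's information criterion. Loss of function disrupts the normal bell shape with undersized and oversized droplets, which may leave the mean unmoved.
9. Call an allele functional only if the wild-type control gained droplets with warming and the empty vector is clearly aberrant. Otherwise the run may have been unable to reveal a defect.

Avoid attributing everything to extra steryl ester, as temperature also affects phospholipids, chain saturation and diacylglycerol. Confirm key alleles without heat in an ldb16Δ strain lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Add 2% galactose to raffinose cultures, then look for delayed droplet appearance and abnormal morphology at 24 hours.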